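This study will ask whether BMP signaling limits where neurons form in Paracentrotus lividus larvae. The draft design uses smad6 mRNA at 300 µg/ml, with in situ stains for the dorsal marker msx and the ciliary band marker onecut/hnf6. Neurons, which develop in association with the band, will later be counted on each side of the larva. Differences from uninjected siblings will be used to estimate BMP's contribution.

We will reduce the dose to below about 180 µg/ml before counting. Above about 220 µg/ml in this species, smad6 mRNA additionally suppresses Nodal targets and extends onecut/hnf6 through the whole ectoderm, so neuronal changes could not be assigned to BMP alone. Because msx disappears when either pathway fails, we will also stain the direct Nodal target chordin soon after swimming blastula. Counts will come from a dose giving absent msx and control-level chordin. If chordin declines, we will dilute further or substitute a morpholino against the BMP receptor Alk3/6.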